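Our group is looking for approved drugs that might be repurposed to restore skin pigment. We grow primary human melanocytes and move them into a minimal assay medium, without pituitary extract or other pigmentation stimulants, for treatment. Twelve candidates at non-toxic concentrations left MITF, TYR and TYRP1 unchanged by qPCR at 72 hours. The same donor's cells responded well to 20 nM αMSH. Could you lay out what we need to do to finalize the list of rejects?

Hold the list until you have tested each drug alongside an αMSH dose too small to act alone. Melanocytes in skin receive this hormone and other cues from keratinocytes. Your cultures lack that supply, so a drug that magnifies the response would go unnoticed. Your control shows only that the cells respond when given the signal.

1. Establish the background dose, which matters most. Try 0.02 to 20 nM αMSH in your assay medium and keep the highest level at which transcripts, tyrosinase activity and melanin remain at baseline. Full stimulation could conceal a drug's contribution.
2. Prepare wells for vehicle, background dose only, the 20 nM control, and each drug concentration with and without the background dose. Keep solvent equal.
3. Apply drug and hormone simultaneously in phenol red-free medium, then isolate RNA 72 hours later.
4. Inspect the controls. Reduce the background dose if it caused induction. The high dose should raise MITF and TYR, although TYRP1 may stay flat.
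5. Express results as 2^(−ΔΔCt), using background-only wells as the calibrator for combinations and vehicle for drugs alone. A two-way ANOVA on ΔCt tests, through its interaction term, whether the drug's effect depends on αMSH.
6. Follow up dose-dependent hits with the background dose still present. Read L-DOPA oxidation at 475 nm and both cellular and secreted melanin at 405 nm. Subtract drug blanks and normalize to protein.
7. Label drugs that need the hormone as potentiators, and reject those that fail under both conditions.

Keratinocyte co-culture offers a second check, though it may be less sensitive. The approach rests on limited evidence from mouse B16F10 cells, where about 0.2 nM is the starting point, so titrate afresh for each donor. It may rescue none of your drugs, and a hit would not establish benefit in patients.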